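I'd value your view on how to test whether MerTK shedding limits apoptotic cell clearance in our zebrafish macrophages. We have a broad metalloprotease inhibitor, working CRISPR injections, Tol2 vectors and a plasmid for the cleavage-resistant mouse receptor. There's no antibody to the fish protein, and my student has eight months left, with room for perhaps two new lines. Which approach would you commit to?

I'd commit to two Tol2 lines expressing wild-type or cleavage-resistant mouse MerTK under mpeg1, and compare them after knocking out endogenous mertka by CRISPR injection. That tests shedding directly with a validated mutant. A fish knock-in would require mapping the cleavage site first, which is too much for eight months.

The main risk is that mouse MerTK isn't functional or shed in fish, so spend the first six weeks checking this while raising founders. Restore the wild-type sequence in your plasmid and give both versions an extracellular HA tag after the signal peptide and a C-terminal fluorescent protein, which removes the need for a fish antibody. In injected embryos, check that wild type rescues clearance in crispants and yields a cleavage fragment that the resistant version lacks. Injecting mRNA gives more material for that blot.

For the lines, inject about 25 pg each of plasmid and transposase mRNA. Founders should breed at around three months, leaving time to work in F1 larvae during months five to seven. Use two or three founders per construct with comparable expression, since insertion effects could mimic your result, and make sure your guides don't match the mouse sequence.

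At 3 days, measure corpses engulfed per macrophage and uncleared corpses, blind, starting with about 20 larvae per group in each of three clutches. Include a challenge such as tail wounding, because shedding may only become limiting during inflammation. Better clearance with the resistant receptor would support your idea.

Use the inhibitor only as supporting evidence, given its many targets. It should help wild type more than the resistant version. If transmission is slow, score mosaic F0 macrophages. If the mouse receptor fails the pilot, switch to tagged fish Mertka and test stalk deletions transiently.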